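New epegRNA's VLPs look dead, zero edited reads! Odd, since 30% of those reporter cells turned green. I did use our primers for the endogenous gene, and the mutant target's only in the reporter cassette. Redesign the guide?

No, keep the guide. Your primers amplify the endogenous gene, and the mutant target is only in the reporter, so zero edited reads is what you'd expect. The 30% green cells suggest your VLPs are working well, and you just need to sequence the cassette to confirm it.

1. Design reporter-specific primers. Put at least one in sequence absent from the endogenous locus, such as the fluorescent protein or a vector junction. Aim for 200 to 300 bp, with both primers clear of the templated region and any second nick.

2. Reuse your genomic DNA, assuming the reporter is integrated. About 100 to 200 ng per PCR is plenty. Include untreated reporter cells as the unedited baseline and, if available, parental cells, which should give no band.

3. Sequence and align against the cassette, using the mutant reporter as the reference and the corrected version as the expected edit. Sanger should show an edit near 30% if you want a quick answer, while amplicon sequencing will measure indels better.

4. While you wait, check that untreated reporter cells are essentially dark with the same flow gates.

The read percentage may come out below 30% if cells carry several reporter copies, since one corrected copy can turn a cell green. If the correct amplicon still shows nothing, sort and sequence the green cells, and check whether any producer plasmid encodes GFP, which can carry over in particles.

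When you move on to the endogenous gene, you'll need cells that actually carry the mutation there.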